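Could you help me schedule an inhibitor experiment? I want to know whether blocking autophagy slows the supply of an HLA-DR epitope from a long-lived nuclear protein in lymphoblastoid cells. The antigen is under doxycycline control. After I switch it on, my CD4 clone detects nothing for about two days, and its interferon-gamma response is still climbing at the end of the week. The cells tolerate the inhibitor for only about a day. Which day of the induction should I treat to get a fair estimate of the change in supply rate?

Start with cells that already present the epitope fully, remove it with a long, cold acid treatment, and apply the inhibitor during recovery. Your induction curve includes days of protein accumulation, so no window along it isolates the supply rate. Although class II is considered resistant to brief acid washes, 20 minutes can abolish its recognition and leave the cells able to present again.

1. Induce until recognition plateaus, allowing a week or more, and maintain expression throughout.
2. Wash in PBS. Resuspend gently in 0.131 M citric acid and 0.066 M Na2HPO4, pH 3.1, for 20 minutes on ice.
3. Neutralise with excess complete medium and wash several times. Fix a time-zero aliquot.
4. Reculture stripped and unstripped cells, each with inhibitor or vehicle. Sample several times during the first day, and follow the vehicle cultures for several more days.
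5. Fix every sample in 1% paraformaldehyde for 10 minutes, quench in 0.2 M glycine for 10 minutes, and wash. Otherwise, epitopes will return during the assay.
6. Combine 100,000 targets with 2,000 T cells per well and measure interferon-gamma at 18 hours. Titrate peptide to establish that responses are below saturation.
7. Calculate (stripped − background)/(unstripped − background) at each time, using antigen-negative cells for background. Compare the drug and vehicle curves. Inspect the unstripped responses too, because a drug that lowers the denominator can conceal its own effect.

Run a pilot without drug first. Time zero should be near zero, and you should adjust the acid exposure if it is not. Confirm that one day gives enough recovery to reveal inhibition. Check viability after stripping and reculture, and verify that peptide-pulsed stripped cells still stimulate the clone, repeating both checks with the drug. The method rests on only a few epitopes and measures recognition rather than physical peptide loss, so these checks matter.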